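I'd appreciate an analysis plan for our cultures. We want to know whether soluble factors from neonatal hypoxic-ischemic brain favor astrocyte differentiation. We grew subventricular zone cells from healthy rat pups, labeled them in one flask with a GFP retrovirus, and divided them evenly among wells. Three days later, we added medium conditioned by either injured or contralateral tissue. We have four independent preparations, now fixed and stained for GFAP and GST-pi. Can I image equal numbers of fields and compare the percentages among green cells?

Yes, that design suits these cultures. Extra sampling becomes necessary when retrovirus is injected into a recently injured neonatal brain. There, the dividing progenitors it would infect have probably been depleted, so the injured side starts with fewer labeled cells and its percentages describe a smaller total. Your cells came from healthy pups and were labeled together before being divided. Both conditions began with the same labeled population, so there is no difference in infection to allow for.

Image the same number of randomly chosen fields per well, with the conditions masked. Classify each green cell as GFAP-positive, GST-pi-positive or indeterminate, and divide each count by the green total. Average replicate wells within each preparation, then compare the two media as paired observations, giving you four pairs.

Report cells per field alongside the percentages, as in any differentiation assay, because a medium can also affect growth or survival. A consistently higher GFAP-positive fraction would support the conclusion that medium from injured tissue shifts these cultures toward astrocytes.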